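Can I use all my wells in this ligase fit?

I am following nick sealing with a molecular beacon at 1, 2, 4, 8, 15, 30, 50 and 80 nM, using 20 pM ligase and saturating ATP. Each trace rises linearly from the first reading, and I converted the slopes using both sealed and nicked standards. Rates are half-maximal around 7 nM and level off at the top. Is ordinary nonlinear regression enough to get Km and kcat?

Yes, use every well. Fit v = Vmax[S]/(Km + [S]) to the untransformed rates, then divide Vmax by 0.020 nM enzyme. With rates in nanomolar per second, that gives kcat per second.

Beacon assays need different handling when the pursuit of saturation takes the substrate up to several hundred nanomolar. There the fluorescence can trail the chemistry, producing lagging traces and falling apparent rates that pull the fitted constants down or mimic substrate inhibition. The remedy is to fit below that region and check the downturn on a gel. The onset is not well established across beacons, so the raw traces are your best first guide.

Your series ends at 80 nM, well short of that region, and your immediate linear rises and level plateau agree with a faithful readout. Because your Km is so low, you have already covered more than ten times Km. You have no reason to trim points or add a gel control. Look over the residuals as usual and report both constants with confidence intervals.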